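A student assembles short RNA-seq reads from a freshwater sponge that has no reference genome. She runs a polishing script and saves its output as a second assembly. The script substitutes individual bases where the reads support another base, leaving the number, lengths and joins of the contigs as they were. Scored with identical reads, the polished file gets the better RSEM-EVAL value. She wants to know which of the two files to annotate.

Read-based assembly scores reward different properties, so their verdicts can split when candidates differ in completeness, redundancy or fragmentation.

**1. When would keeping the RSEM-EVAL winner be risky?**

It is risky when candidates contain different sets of contigs, as with different assemblers. RSEM-EVAL follows completeness and, despite penalizing size, can overlook extensive duplication and misassembly. TransRate prefers correct, nonredundant contigs, even fragmented ones, and may nearly reverse the order. Either alone would largely dictate the choice, so she would run both and decide using full-length recovery and duplicated BUSCOs. Such disagreement is not found in every lab, and ranking her own candidates both ways would test for it.

**2. Does that risk apply to these files?**

It does not. Only individual bases changed, so neither file can gain an advantage by adding copies, splitting transcripts or joining them. The better score reflects closer agreement with the reads.

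**3. What should she do?**

She should keep the polished file, record the script and score, and proceed with annotation as usual.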